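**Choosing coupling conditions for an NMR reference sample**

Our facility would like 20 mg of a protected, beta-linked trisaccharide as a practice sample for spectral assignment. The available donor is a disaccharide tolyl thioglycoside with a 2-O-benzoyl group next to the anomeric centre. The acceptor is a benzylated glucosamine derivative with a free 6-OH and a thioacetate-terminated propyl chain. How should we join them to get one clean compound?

**Best answer**

An anomeric mixture is the usual fear, but the neighbouring benzoate should steer the coupling to beta. What matters more is that the element through which you activate one partner also occurs in the other. An activating reagent can't tell which occurrence you intended, so it may react at both if both are there when it arrives.

Your donor needs a sulfur-seeking promoter, which probably also attacks the thioacetate. The customary method of mixing everything first could use up your building blocks without delivering a sample.

That thioester isn't safely out of the way on its chain: premixing can give almost nothing with NIS/TfOH or p-TolSCl/AgOTf, whereas activating the donor beforehand can give around 70%. Treat the donor alone, in dry dichloromethane over sieves at −78 °C, with AgOTf (3 equivalents) and then p-TolSCl (exactly 1.0). When TLC shows no donor, usually within ten minutes, add the acceptor (0.9 equivalent) and warm to −20 °C over an hour. After quenching and purifying, confirm the mass and look for the S-acetyl signals near 2.3 ppm in proton NMR and 195 ppm in carbon NMR.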